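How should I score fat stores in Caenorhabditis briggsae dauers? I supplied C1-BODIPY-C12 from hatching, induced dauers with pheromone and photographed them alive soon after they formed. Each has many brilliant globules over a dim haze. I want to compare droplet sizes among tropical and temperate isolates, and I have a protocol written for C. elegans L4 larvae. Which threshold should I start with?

An L4 protocol normally discards the brightest objects as gut granules, but brightness does not identify the same organelle at every stage. Even within C. elegans, the bright structures in newly formed daf-2 dauers are mainly lipid droplets. You could therefore throw away the very objects you want.

That assignment rests on limited evidence and cannot be assumed for another species or for pheromone induction, so test it before picking a threshold.

1. Obtain a C. briggsae mutant lacking gut granules, equivalent to C. elegans glo-4, and confirm that the autofluorescent granules are missing.
2. Label it and its parent from L1, since dauers do not eat.
3. Induce both with pheromone and photograph them at equal dauer age and exposure.
4. If the globules remain, granules contribute little. Keep the globules in your analysis once fixed BODIPY or Oil Red O reproduces the pattern.
5. If they disappear, they were probably granules. In that case, or if no suitable mutant is available, size droplets in fixed animals.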